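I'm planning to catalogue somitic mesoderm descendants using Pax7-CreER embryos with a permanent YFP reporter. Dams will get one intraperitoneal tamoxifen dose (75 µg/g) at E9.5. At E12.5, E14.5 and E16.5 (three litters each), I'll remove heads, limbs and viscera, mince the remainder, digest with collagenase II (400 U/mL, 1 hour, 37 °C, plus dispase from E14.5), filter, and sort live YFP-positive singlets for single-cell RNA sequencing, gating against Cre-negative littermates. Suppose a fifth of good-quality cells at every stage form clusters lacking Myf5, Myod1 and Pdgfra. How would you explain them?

The tempting reading is that these are further somite derivatives, such as endothelium or maturing brown fat. However, Pax7 is also expressed in the dorsal neural tube during your E9.5 pulse, while trunk neural crest is still emerging. Removing heads leaves the spinal cord and dorsal root ganglia in your digest, and their labelled cells are truly YFP-positive, so they will pass your gate. They could readily supply a fifth of the sample.

These clusters are therefore most likely dorsal spinal cells, with some crest derivatives. Check Sox2 for progenitors, Tubb3 and Elavl3 for neurons, and Sox10 for crest-derived glia, then exclude the confirmed neural clusters from your somitic catalogue.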